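The antibody SMI-32 stains pyramidal neurons in macaque cortex, but also some large multipolar cells, probably interneurons. A receptor found only on those cells can therefore be credited to pyramidal neurons, although the staining itself is perfectly real.

In mouse brain slices, the marker CC1 and a linear electrical response seem to identify mature, myelin-making cells. Younger cells already have both, so maturity is overestimated. In each case, a label covers more populations than its user intends.

**Exercise**

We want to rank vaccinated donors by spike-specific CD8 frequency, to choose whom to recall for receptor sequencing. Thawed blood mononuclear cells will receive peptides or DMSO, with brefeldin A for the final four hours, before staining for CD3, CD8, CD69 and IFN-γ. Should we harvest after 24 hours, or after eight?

**Solution**

One signal again defines the population, so anything sharing it gets counted. IFN-γ corresponds to the stains, and other activated lymphocytes to the multipolar or immature cells. Donors rich in those lymphocytes could outrank better candidates.

Here, unusually, timing can prevent the overlap. By 24 hours, IFN-γ from specific T cells has triggered mucosal-associated invariant T (MAIT), γδ and NK cells, which can outnumber the true producers. Most MAIT cells carry CD8. They gain CD69 and respond only in peptide wells, defeating both CD69 gating and DMSO subtraction. Choose eight hours. If that is impossible, exclude TCRγδ+ and Vα7.2+CD161-high events from the CD3+ population before gating CD8.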